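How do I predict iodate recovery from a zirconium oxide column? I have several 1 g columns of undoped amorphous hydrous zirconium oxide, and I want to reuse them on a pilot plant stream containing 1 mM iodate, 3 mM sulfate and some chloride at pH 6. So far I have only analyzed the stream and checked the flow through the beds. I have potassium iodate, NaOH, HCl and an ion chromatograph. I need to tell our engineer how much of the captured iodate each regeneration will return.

Most people would saturate a column with strong potassium iodate, strip it, and quote that recovery. For your stream, this will probably come out too low. After concentrated pure loading, something like a tenth to a fifth resists alkali. With more dilute iodate and sulfate present, expect several times less uptake but nearly complete release. Treating the residue as a constant amount per gram is even worse, since it can rival your whole working load.

The choice of loading solution matters most, so proceed as follows.

1. Load a fresh column with the real stream, or match its iodate, competing ions and pH. Chloride and nitrate are too weak to substitute for sulfate.
2. Collect fractions until effluent iodate settles at the feed value. It may overshoot first as sulfate displaces iodate, so keep going through that stage.
3. Compute q = Σ(C₀ − C)ΔV/m. Here q is uptake per gram, C₀ is feed concentration, C is fraction concentration, ΔV is fraction volume and m is oxide mass. Include the negative terms from any overshoot.
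4. Rinse briefly, then pass 0.1 M NaOH until hardly any iodate emerges. Recovery is the total released divided by qm. Verify any shortfall by analyzing the solid for iodine, using a duplicate column if necessary.
5. Rinse again and run 0.1 M HCl until the outlet pH equals the inlet pH. Uptake relies mainly on protonated hydroxyl groups, so skipping the acid can cost half or more of the capacity.
6. Repeat for several cycles. Give your engineer the first separately, because fresh oxide can return less even with sulfate present.

Sulfate may compete for the sites that bind iodate irreversibly, but its effect has not been separated from that of concentration. To check, load at 1 and 10 mM iodate, each with and without sulfate, and strip identically. Retest if you move to trace iodate, sulfate-free water, long contact times or another sorbent.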